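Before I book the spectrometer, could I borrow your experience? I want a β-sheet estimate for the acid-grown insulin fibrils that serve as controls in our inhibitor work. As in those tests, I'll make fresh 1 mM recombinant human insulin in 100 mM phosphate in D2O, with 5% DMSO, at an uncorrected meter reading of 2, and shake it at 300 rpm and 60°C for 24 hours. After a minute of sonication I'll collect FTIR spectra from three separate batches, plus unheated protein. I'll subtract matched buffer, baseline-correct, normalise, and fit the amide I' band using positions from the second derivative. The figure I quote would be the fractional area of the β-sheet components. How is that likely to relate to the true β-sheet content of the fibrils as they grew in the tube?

The additive I would consider first is DMSO, since it can alter insulin's aggregation rate and fibril form. Stripping apart β-sheet generally takes far more than 5%, though, and any subtle influence during growth is part of the very fibrils you want to describe. The same applies to phosphate, D2O and shaking. Neither DMSO nor phosphate absorbs appreciably in amide I', and growth in D2O avoids a later solvent exchange. Your meter reading corresponds to a pD of about 2.4, where carboxyl groups are mostly uncharged and absorb above 1700 cm⁻¹, largely clear of the sheet band.

Next is whether the cell contains a fair sample of the fibrils. A minute of sonication mainly shortens and disperses them, leaving the cross-β core intact provided the sample doesn't overheat. Even 100 nm fragments contain about two hundred strand layers, so new ends contribute little. Unconverted insulin would lower your figure, and a fifth remaining soluble would matter, but 24 hours of shaking at 1 mM, acid pH and 60°C should give nearly complete conversion. The absorbance of a spun supernatant would confirm that.

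The remaining issue is converting area into residue fraction. Tyrosine, asparagine and glutamine side chains contribute in this region, and ordered sheet can absorb more strongly per residue than other conformations. Together with the choice of baseline and band shapes, these could shift the result by roughly five to ten percentage points, which is the ordinary accuracy of the method.

Your fractional area should therefore be a reasonable estimate of the β-sheet content of the fibrils as grown, with no large distortion from the preparation. Expect the helical band near 1650 cm⁻¹ in unheated insulin to give way to a dominant band around 1620–1630 cm⁻¹, with sheet probably making up half or more of the area. Go ahead and book, and quote it as an FTIR estimate for these growth conditions, good to roughly ten points.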